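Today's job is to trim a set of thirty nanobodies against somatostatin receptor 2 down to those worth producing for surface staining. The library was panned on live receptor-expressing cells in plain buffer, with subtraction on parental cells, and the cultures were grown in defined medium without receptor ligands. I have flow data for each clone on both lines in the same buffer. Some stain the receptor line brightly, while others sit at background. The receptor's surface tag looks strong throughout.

I should keep the specific stainers and set the others aside, as usual. I would hesitate if the antigen had been detergent-purified receptor, because that can yield extracellular binders that stain cells only with a particular drug present, often the purification ligand. Those panels need screening with and without ligands before anything is dropped. These clones, however, were selected on intact, untreated cells under the conditions of my stain. There was no drug to carry over and no change from detergent to membrane. I will rank them by signal over parental cells and order the best.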